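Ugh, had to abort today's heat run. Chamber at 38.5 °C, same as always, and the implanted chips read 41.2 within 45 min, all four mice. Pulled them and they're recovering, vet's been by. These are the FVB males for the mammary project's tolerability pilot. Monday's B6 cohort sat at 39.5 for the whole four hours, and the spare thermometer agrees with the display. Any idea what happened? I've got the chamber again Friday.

My best bet is a strain difference. B6s settle about a degree above the chamber, but another strain can need it as much as 5 °C cooler for the same body temperature, even if it runs cooler at rest. FVBs tend to be more active and heavier, which may contribute, especially if the males are scrapping. Four matching chips and a verified display make a sensor fault unlikely.

The other things to check are:

- Compare cage setup with Monday's. More mice, deep bedding or a filter top will trap heat, so use wire lids and thin bedding, and separate the males.
- Run a probe and hygrometer inside an empty cage in today's position. A hot spot or high humidity points to airflow, while normal readings point back to the mice.
- Check for a dry or blocked water bottle, and give any saline your protocol includes before heating.

On Friday, use two fresh FVBs, chipped at least three days ahead, if the vet agrees, since today's four may be injured or temporarily heat tolerant. Let them settle for 30 minutes, take baselines and start at about 33 °C. That's a cautious guess for FVBs, but dropping only a degree or two could overheat them again. Read the chips every five minutes, raising the chamber 0.5 to 1 °C only once they plateau below target. Turn it down if they're still climbing at 39.5, and pull them at 40.5, your protocol limit if lower, or any distress.

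If they won't hold steady, use Friday just to find their set point. If the main study uses females, titrate them separately.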